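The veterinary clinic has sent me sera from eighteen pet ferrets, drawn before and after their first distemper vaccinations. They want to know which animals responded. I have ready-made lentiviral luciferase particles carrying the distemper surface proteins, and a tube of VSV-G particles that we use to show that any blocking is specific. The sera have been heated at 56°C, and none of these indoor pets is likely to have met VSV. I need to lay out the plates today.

My first instinct is to require a flat VSV-G curve from every animal. But these are ferrets, whose serum can block VSV-G without any exposure, even after heating and receptor-destroying enzyme. That rule could make me discard good samples.

I'll get particles bearing RdPro, a modified RD114 envelope, as my first choice. The evidence for it is thin and comes from influenza work, so I'll try both controls on several before-and-after pairs. I need the same cells, backbone and serum treatment as the real assay, and every dilution, especially the most concentrated.

For each virus, percent infectivity is 100 × (signal with serum − background) / (signal without serum − background). I'll keep a control that stays near 100%, within the scatter of no-serum wells, with no dose trend. Only then will I write pass criteria.

If VSV-G alone dips and prevaccination serum spares the distemper particles, the titers stand. If both controls dip, I'll look for cytotoxicity or general inhibition. If prevaccination serum blocks the target, I'll consider existing antibody or residual inhibitors.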